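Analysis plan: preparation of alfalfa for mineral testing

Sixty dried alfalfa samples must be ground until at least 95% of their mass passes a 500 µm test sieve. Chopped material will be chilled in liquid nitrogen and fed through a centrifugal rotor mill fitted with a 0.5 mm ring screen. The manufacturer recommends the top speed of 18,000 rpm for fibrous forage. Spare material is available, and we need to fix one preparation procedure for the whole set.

**Choice of speed.** We will use the recommended top speed. A preliminary search of intermediate rates would be needed in a cryogenic mill with a magnetically driven impactor, where the fastest setting can leave coarser powder, possibly because the field reverses in mid-stroke. Our mill has a continuously turning rotor, so there is no stroke to cut short. Fineness depends mainly on the screen, and higher speed generally helps.

**Verification.** We will grind three separate portions of spare alfalfa at 18,000 rpm, feeding slowly and evenly. For each portion, the percentage passing will be calculated as 100 × mass through the test sieve / mass placed on it. The procedure will be accepted if all three reach 95%.

**Contingency.** If a portion fails, we will inspect the screen for wear and clogging, fit a finer one if necessary, and repeat the check.

**Study samples.** All sixty samples will receive the accepted treatment, with the mill cleaned between them. We will sieve every tenth powder and report the speed, screen aperture and percentage passing.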